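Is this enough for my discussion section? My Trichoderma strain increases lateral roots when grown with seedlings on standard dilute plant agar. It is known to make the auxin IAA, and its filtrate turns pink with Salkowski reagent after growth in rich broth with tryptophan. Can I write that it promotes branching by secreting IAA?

Not yet, because you have not tested the medium your plants grew on. An established producer may give neither detectable IAA nor auxin activity in dilute plant medium, even with abundant tryptophan, while still increasing lateral roots. Other indoles also react with Salkowski reagent.

Set up rich broth and an agar-free version of your plant medium side by side, with uninoculated controls. Allow 48 hours of growth, then 48 in fresh medium with or without 10 mM tryptophan. Bring filtrates to pH 3, extract with ethyl acetate in the dark, and concentrate.

Run silica TLC with an IAA standard, and develop the colour with van Urk and Salkowski reagents (1:3) and heat. Other metabolites can land in the same place, so the spot must also match in colour and intensify with tryptophan. Finally, test the extracts on DR5::GUS seedlings for 24 hours. Live fungus is no substitute, as it can suppress this reporter in root tips.

If only broth is positive, write that the strain can make auxin but production under assay conditions was not detected. Traces or induction by roots remain possible. Try divided plates next to test for volatiles, controlling for carbon dioxide.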